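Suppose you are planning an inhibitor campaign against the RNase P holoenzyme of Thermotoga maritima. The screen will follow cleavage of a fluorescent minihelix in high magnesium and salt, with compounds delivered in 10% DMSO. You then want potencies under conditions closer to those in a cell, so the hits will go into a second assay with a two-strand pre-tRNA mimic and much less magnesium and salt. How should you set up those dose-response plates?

Start by testing the solvent alone. This enzyme cuts the minihelix at full speed in 30% DMSO, but people who work with the mimic in the leaner buffer find that it takes only about 2%. Carry your 10% across and you can suppress cleavage in every well. You won't see that in normalized curves, because you have defined the DMSO-only wells as full activity.

So, before making stocks, measure initial rates without inhibitor, in triplicate, under three conditions: no solvent, the DMSO your doses require, and 10% PEG 200. Calibrate each with uncleaved and fully cleaved substrate, since solvents can change fluorescence. Make sure the solvent-free reaction clearly cleaves.

Why include PEG 200? It has served for dose-response work with the mimic, though that experience comes without a direct rate comparison against DMSO or plain buffer.

Now decide. If DMSO matches the solvent-free rate, keep it. If it consistently slows cleavage, dissolve your compounds in PEG 200 and assay at 10%, provided activity holds and they stay dissolved, and keep solvent-free wells alongside. Otherwise, concentrate your stocks and lower DMSO until the rate recovers.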